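Anything supplied far above its usual level may escape the controls that normally confine it. In forebrain organoids, an enzyme making the messenger cAMP is expected to redirect development only from within cilia. With prolonged activation, it does so from the cytosol too, possibly because the compartments cease to be separate.

Hepatitis B imaging shows a similar loss of distinction. With ample viral polymerase, core-protein mutants that would otherwise accumulate in nuclei tend to remain cytoplasmic, like the normal protein. Capture in packaging complexes is a plausible but untested reason.

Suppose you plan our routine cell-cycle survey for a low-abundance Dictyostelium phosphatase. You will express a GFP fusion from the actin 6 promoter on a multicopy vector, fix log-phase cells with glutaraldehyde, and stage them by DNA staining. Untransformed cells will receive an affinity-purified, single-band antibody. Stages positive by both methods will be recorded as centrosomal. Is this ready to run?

The survey infers natural whereabouts from an unnatural quantity, and such quantities can wipe out boundaries. The fusion is our counterpart of the extra cAMP or polymerase, although the boundary here lies in time. A briefly visiting phosphatase could be recorded at every stage.

Requiring both methods doesn't protect you. The antibody may detect a similarly sized permanent protein, reaching the same wrong answer independently. Before assigning timing, do the following.

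1. Insert mNeonGreen at the endogenous locus without an added promoter, and confirm by genomic PCR.
2. Compare growth, development and mitotic duration with the parent.
3. For faint signals, use linked tandem mNeonGreen instead of more expression.
4. Film with red tubulin, taking about ten slices, 0.3 µm apart, every 15 seconds.
5. Where methods conflict, favour the healthy knock-in, and record its negative stages as "not detectable".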